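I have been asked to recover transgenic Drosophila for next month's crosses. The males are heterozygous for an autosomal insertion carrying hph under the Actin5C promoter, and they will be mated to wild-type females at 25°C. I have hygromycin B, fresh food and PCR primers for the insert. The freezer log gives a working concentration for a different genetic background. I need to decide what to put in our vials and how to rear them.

The usual approach is to find a dose that kills non-carriers and rear everything at 25°C, and its flaw is that it assumes carriers make enough resistance protein at that temperature. That can fail when Hsp70 drives hph. Leaky expression may be too weak, so carriers die too unless they receive repeated heat shocks during development.

My construct uses Actin5C, however, which is constitutive. There is no heat-inducible promoter to switch on, so a 37°C bath would add stress with no expected gain in resistance. Ordinary selection is right here.

I will set up the cross and our non-carrier background over a hygromycin series that includes vehicle alone, with four vials per condition, all at 25°C. For each dose, I will divide adults on drug by adults on vehicle. I want the lowest dose that leaves no adults in the non-carrier vials while the cross stays near 50%, since half its offspring inherit the insert. Once PCR confirms that the survivors are carriers, I will scale up at that dose.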